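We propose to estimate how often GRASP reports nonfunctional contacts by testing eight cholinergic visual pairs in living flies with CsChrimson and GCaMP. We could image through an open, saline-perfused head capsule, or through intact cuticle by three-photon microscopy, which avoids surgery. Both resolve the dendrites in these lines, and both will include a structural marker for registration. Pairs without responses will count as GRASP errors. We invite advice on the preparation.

Brain motion would ordinarily be my first concern, but the registration marker provides for it. More consequential is that the reference assay reads each connection with all competing influences left in place. Any such assay misses inputs that are being counteracted, and its misses get blamed on the method under evaluation. Here, inhibition in the live brain can abolish a detectable calcium response across several stimulation patterns. Every pair hidden in that way would inflate the apparent error rate of GRASP.

Choose the open capsule, because it lets you change the bath. Record in saline first, then expose silent preparations to 50 µM CGP54626 and 150 µM picrotoxin for 15 minutes and reimage the dendrites with the blockers present. Include 300 µM picrotoxin, treating these doses as starting points, since they derive from a single connection. Unconnected cells also become active under this treatment, so require responses to be timed to the stimulus and absent in equally treated driverless flies. Report both conditions, and count pairs that never respond as unconfirmed rather than as errors.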